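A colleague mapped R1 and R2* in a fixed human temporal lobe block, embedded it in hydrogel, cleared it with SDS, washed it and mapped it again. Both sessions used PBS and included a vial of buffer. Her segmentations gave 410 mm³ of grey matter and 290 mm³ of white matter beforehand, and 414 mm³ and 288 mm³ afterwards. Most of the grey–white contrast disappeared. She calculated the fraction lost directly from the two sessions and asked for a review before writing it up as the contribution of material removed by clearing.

Her direct comparison is appropriate. This calculation misleads when a cleared block is still swollen at the second scan. SDS-cleared tissue can reach about three times its starting volume, and the extra water weakens contrast from material that was never removed. Such a block needs another scan after shrinking in 47.5% 2,2′-thiodiethanol. Here, however, the grey and white matter volumes are each within about 1% of baseline. Her scans already match in both volume and buffer, so there is no expansion to reverse, and a new solvent would only add relaxation effects of its own.

She can finish the analysis in the usual way.

1. Use corresponding grey and white matter regions in the two sessions, avoiding voxels that straddle the boundary or the block surface.
2. Compare the buffer vials to confirm that the measurements were stable, and inspect the echo decays for poor fits.
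3. Calculate C = R(white) − R(grey) for each session, keeping R1 and R2* separate.
4. Report 1 − C(after)/C(baseline) for each rate, with its uncertainty and the tissue volumes.
5. Check similarly processed adjacent tissue for residual lipid. White matter clears slowest, so some surviving contrast could reflect incomplete extraction.
6. Compare iron in cleared and uncleared adjacent tissue, because clearing can remove iron as well, which especially affects R2*.

Her description of the loss as the contribution of material removed by clearing is reasonable. If the histology shows thorough lipid removal and little change in iron, she can say that lipids probably account for most of that loss, while stopping short of calling it a pure lipid fraction. The write-up can proceed with the two scans she has.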